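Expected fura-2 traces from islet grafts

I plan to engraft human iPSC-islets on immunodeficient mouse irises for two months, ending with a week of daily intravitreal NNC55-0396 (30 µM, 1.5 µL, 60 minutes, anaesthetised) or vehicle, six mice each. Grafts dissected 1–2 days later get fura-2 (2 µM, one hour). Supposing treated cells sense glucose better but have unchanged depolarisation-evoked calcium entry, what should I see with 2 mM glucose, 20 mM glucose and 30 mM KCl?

Each infusion delivers 45 pmol of drug, which dilutes in the eye and reaches host tissue as well as the graft. It could therefore affect blood supply or survival. However, vascularisation should be well established before the final week, vehicle controls share the procedure, and you record after dissection, when the bath supplies glucose and oxygen. Fura-2 ratios also largely cancel differences in cell number. A host effect would have to improve glucose responses selectively to mimic your result, which is less likely than an action on the graft, although these traces alone cannot locate the drug's target.

Some drug could remain in the tissue and block calcium channels during recording. One to two days of clearance, followed by loading and perfusion, should leave little, and substantial block would conflict with your premise of unchanged depolarisation-evoked entry.

The dye, presumably the AM ester, will mostly be trapped in outer cells, leaving the core underrepresented. That happens in both groups and would hide the effect only if improvement were confined to the core, which you have no reason to expect.

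You should see a low, fairly steady 340/380 ratio at 2 mM glucose in both groups, possibly quieter in treated grafts if inappropriate basal activity falls. At 20 mM, treated grafts should show a larger rise, perhaps earlier or in more cells. KCl at 30 mM bypasses glucose metabolism and should produce a brisk rise of similar size in both groups, so the glucose response relative to KCl will be higher after treatment.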